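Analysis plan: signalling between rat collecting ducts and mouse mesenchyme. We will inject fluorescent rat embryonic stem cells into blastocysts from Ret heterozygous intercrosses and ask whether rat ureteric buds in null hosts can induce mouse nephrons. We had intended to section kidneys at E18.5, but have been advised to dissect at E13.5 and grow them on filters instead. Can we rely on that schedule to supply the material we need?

Keeping E18.5 as our only endpoint could cost us every rescue. In Osr1-null mice, rat cells make kidneys only when they exceed about 30–40% of the tail, and strongly chimeric embryos do not live past E14.5. Late litters are left with weak chimeras, so capable donor cells appear to have failed.

Dissection at E13.5 does recover kidneys in that host, and they go on to express early nephron markers in culture. Another day might serve better, and Ret nulls may differ in both the contribution they need and how long they live. We will therefore test the schedule before adopting it.

1. We will collect a few litters at E13.5 and one or two at about E15.5, recording viability, host genotype and kidney number for every embryo.
2. We will measure the rat fraction of each tail by flow cytometry.
3. We will plot kidney number against that fraction for each genotype and stage. Non-null chimeras will show how often kidneys are missing for other reasons, and uninjected nulls will show what rudiments form unaided. Absent kidneys among exclusively weak chimeras will be treated as inconclusive.
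4. We will assay a subset of kidneys by species-specific RT-qPCR for Ret, Six2 and Foxd1, since our question requires rat buds alongside mouse nephron progenitors.
5. We will grow the remaining E13.5 kidneys for five to seven days on 0.4 μm polycarbonate filters in DMEM with 10% fetal bovine serum. Staining for WT1, PAX2 and LTL, read against the donor label, will report early differentiation, though not renal function.

We will extend collection to later stages only if rescued nulls are alive in the older litters. Until then, the signalling experiments will use E13.5 explants.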